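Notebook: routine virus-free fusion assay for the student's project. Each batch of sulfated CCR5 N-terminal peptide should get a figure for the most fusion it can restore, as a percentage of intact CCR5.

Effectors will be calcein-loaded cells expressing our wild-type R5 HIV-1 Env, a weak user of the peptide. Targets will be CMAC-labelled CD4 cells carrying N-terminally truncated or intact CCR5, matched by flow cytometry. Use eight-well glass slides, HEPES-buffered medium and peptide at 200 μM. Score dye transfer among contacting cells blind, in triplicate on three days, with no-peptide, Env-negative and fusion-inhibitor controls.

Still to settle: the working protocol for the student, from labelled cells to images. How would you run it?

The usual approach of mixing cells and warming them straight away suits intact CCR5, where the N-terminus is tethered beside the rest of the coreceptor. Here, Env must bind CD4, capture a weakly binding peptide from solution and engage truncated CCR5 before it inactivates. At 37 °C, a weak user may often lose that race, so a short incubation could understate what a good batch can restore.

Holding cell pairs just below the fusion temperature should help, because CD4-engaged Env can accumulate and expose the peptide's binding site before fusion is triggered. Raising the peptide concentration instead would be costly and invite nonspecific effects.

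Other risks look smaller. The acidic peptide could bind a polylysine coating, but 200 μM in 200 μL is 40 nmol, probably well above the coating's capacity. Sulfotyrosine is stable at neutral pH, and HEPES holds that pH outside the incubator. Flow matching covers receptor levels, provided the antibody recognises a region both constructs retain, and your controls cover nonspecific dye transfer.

But where is the fusion temperature for these particular cells? A threshold suited to intact CCR5 need not apply to a receptor missing its N-terminus. The weakened receptor may stay arrested at a considerably warmer temperature, and its slow engagement could barely advance in a hold cold enough to stop the intact one. A shared cool hold would then still underrate every batch. Each target should be held as warm as it can be without fusing. Peptide must also be present from the start, since truncated CCR5 depends on it to engage Env.

I would begin with a pilot at roughly 18, 21, 24, 27 and 30 °C, testing intact CCR5 alone and truncated CCR5 with peptide. For each, choose the warmest hold that gives no dye transfer when fusion inhibitor is added just before warming, and lengthen it from two hours until rescue levels off. Routinely, the student mixes washed cells, adding 200 μM peptide to the test wells, applies those holds, then gives two hours at 37 °C with peptide still present and images. Subtract no-peptide fusion and divide by the intact value. The figure describes capacity for rescue under favourable conditions.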